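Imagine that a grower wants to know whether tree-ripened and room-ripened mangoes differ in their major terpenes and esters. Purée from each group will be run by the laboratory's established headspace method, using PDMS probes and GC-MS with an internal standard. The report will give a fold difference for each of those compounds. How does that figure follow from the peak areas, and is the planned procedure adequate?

Treat both groups identically, because the comparison rests on the sampling efficiency canceling out.

For a given compound, the peak area divided by the internal standard's area is R = kC. Here C is concentration, and k combines release from the purée, uptake, desorption and detector response. We assume that the established method operates in its linear range and gives the same k for both purées. Dividing the group means then gives R₁/R₂ = C₁/C₂, which is the fold difference.

This reasoning breaks down when k is nearly zero, as it can be for methanethiol spiked into mango purée and sampled with steel-cored probes. Labs disagree on that effect, so measuring that thiol would call for a spike check, starting with a thin film and glass-jacketed stir bar. Here, however, only major terpenes and esters enter the ratios. Neither missed methanethiol nor a larger dimethyl trisulfide signal can alter them.

Match the sample mass, time and temperature, replicate across fruit, and report the ratios from the established probe method.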